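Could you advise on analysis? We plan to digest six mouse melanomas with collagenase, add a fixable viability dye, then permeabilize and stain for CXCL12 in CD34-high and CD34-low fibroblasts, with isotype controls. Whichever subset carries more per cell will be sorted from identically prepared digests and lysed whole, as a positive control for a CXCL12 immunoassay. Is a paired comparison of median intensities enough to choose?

Sticky dead cells are the usual concern in tumour digests, but your viability dye lets you exclude them.

A subtler issue is that your readout merges a cell's contents with its coating. That misleads whenever material picked up from outside is credited to the interior. Here the merging is real: CD34-low melanoma fibroblasts hold most of their CXCL12 on the surface, and can be mistaken for strong producers.

However, the error only arises when you infer where the protein lies or who made it. You are choosing material for a whole-cell lysate, and surface chemokine will go into that tube along with the rest. The total is exactly the quantity you need.

So proceed as planned. Subtract each subset's background, compare the medians within each tumour, and sort the subset that is consistently brighter. If they tie, take the more plentiful one.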